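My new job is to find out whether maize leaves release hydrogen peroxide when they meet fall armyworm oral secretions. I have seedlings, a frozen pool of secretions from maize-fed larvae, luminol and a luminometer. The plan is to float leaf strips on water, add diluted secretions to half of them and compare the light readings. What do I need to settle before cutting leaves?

A luminol reading depends on whatever else is in the sample as well as on peroxide. Crude secretions from rice-fed Mythimna loreyi dim it even at 1:500, so a flat trace from rice strips cannot exclude a burst. Water controls miss this because they contain no secretions.

Why does the light fall? Probably through quenching rather than peroxide consumption, since it falls whether or not H2O2 is added. My next move doesn't depend on the answer, because either process would make me underestimate the response.

The effect isn't established for fall armyworm fed on maize, so I need a comparison without leaves. I will put 2 µM H2O2 into water with and without my secretions at working strength, then read both with luminol after five minutes. Less light with secretions means interference.

If they dim it, I will try the rice procedure: dialyze at 3.5 kDa, repeat the check on the retained fraction, and apply that at 1:100 beside water-treated strips, reading beforehand and at one, three and five hours. If the tubes match, I will proceed with the crude pool.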